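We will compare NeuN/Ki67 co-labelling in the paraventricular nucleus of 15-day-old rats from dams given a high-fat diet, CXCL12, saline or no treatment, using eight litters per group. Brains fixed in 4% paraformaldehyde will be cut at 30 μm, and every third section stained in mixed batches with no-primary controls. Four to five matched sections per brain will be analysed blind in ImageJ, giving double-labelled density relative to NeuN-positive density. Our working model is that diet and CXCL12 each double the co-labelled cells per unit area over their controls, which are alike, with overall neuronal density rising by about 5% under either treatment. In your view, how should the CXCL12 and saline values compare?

This measure divides double-labelled cells per unit area by all NeuN-positive cells in the same area. The area cancels, leaving the fraction of NeuN-positive cells that also carry Ki67. Any fold change in that fraction is therefore the fold change in co-labelled cells divided by the fold change in total neurons.

Because treatment also affects the denominator, it is reasonable to ask whether normalising could distort the comparison. Neuronal density would have to double to erase the predicted effect, or fall by half to create it from nothing. The expected 5% rise is far from either, and merely trims the difference slightly: 2 divided by 1.05 is about 1.90.

Under your model, the CXCL12 value should thus be about 1.9 times the saline value, an increase of roughly 90%. For illustration, 1.0% in saline offspring would become about 1.9% with CXCL12. The high-fat group should show a similar increase, with saline and untreated groups alike. Counts per area and counts per neuron lead to the same conclusion, and the proposed normalisation is suitable.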